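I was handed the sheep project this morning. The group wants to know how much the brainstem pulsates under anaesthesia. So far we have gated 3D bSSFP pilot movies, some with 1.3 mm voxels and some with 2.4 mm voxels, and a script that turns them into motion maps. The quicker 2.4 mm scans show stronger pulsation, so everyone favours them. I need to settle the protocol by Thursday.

That extra pulsation could be bias. Our script uses phase-based optical flow, which reads motion from intensity changes, so I cannot assume big voxels average it down. Fluctuating mixtures of tissue and fluid might mimic movement. Above roughly 1.8 mm, estimates can rise despite equal matrices and equal smoothing in millimetres.

I'll specify 1.3 mm for every animal. Since the threshold rests on qualitative human evidence, I'll also scan one sheep twice at both sizes and compare the gap between sizes with the gap between repeats. Meanwhile, the coarse pilots stay separate and unscaled.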